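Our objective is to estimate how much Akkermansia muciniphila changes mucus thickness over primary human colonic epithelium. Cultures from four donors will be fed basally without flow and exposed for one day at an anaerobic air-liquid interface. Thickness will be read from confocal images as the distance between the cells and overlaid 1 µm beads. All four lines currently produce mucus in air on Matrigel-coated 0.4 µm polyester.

The estimate requires a living, continuous epithelium. On the present inserts, anaerobic coculture can strip away cells, and the resulting mucus loss could be mistaken for bacterial consumption. All arms will therefore use collagen-filmed 8 µm polyester. Omitting the film would prevent confluence.

Membranes will undergo plasma treatment for 5 minutes, 5% aminopropyltriethoxysilane for 60 minutes, washing, 1% glutaraldehyde for 30 minutes, and air-drying. Neutralized collagen I (200 µL, 1 mg/mL) will be gelled on each in a 12 mm mold at 37 °C, then dried at 40 °C for a minimum of 5 hours. Rinsed, mounted, and disinfected membranes will receive 1% Matrigel.

Support for this design is preliminary. Each donor will first complete the entire exposure on both old and new inserts, with edge-to-edge imaging to detect detachment.

The outcome will be the within-donor thickness difference between inoculated and bacteria-free anaerobic cultures, reported alongside coverage. We will sample both center and edge, expecting a partly penetrable baseline layer of roughly 100 µm that is thinner in the middle.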